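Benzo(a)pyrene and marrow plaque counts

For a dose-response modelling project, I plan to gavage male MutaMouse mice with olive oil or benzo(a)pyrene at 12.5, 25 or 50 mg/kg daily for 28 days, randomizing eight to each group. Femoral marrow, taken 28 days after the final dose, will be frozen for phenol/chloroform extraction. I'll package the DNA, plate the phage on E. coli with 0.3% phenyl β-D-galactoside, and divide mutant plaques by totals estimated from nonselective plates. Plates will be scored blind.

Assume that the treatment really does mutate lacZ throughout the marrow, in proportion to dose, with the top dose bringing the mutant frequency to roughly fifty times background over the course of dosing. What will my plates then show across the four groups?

On the galE-deficient host used in this assay, phenyl β-D-galactoside allows only lacZ-mutant phage to form plaques, so your ratio measures the fraction of recovered transgenes that are mutant. These mutations are permanent, inherited by daughter cells and neutral to the mouse.

Marrow turns over quickly, so could the mutants disappear during your 28-day wait? They would have to be replaced from much less mutated precursors. Here, mutation occurs throughout the marrow, including the stem and progenitor cells that replenish it, so the replacements carry mutations too. The frequency may shift somewhat as cell populations change, but that will not hide a fiftyfold response.

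Your selective plates will show a clear, approximately linear rise with dose after normalising to total plaques. Expect roughly 13, 25 and 50 times the control frequency at 12.5, 25 and 50 mg/kg. With an illustrative background of 5 mutants per 100,000 plaques in the olive oil group, that means about 65, 125 and 250 per 100,000. Nonselective counts will follow packaging efficiency, with no dose trend expected.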